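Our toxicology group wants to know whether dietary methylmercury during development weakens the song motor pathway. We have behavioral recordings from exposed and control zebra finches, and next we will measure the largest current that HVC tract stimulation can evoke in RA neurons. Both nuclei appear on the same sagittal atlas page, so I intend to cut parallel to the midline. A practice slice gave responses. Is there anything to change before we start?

Yes, try an oblique cut. Sharing an atlas page does not keep the connecting axons on it, and a partly severed tract still responds. Lay each hemisphere's cut surface on a roughly 26° incline, with the dorsal side at the bottom. The benefit is only anecdotal, so first compare inclined and flat halves from practice birds. You want a higher maximal current without bigger single-fiber responses. Failing that, recheck the orientation and vary the angle. Slice exposed and control birds identically, or differences in axon survival could pass for toxicity.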